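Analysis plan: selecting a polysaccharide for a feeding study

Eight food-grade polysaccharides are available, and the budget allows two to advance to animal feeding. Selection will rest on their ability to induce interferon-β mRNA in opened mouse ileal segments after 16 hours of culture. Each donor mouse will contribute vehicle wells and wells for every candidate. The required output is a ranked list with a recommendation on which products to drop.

Ranking on lifted segments alone could eliminate an active product, because induction may be confined to villi released during culture. We will therefore centrifuge each well's medium and rinses (initially 500 × g, five minutes, 4 °C), verify villus recovery microscopically in a pilot, and extract pellet and segment independently. Comparisons will be matched for donor and Peyer's patch status, since villi from patch-bearing tissue may respond more. Candidates will be ranked by 2^−ΔΔCq against vehicle within each fraction and segment type. None will be declared inactive without an interpretable pellet result.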